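It is easy to read a bright, repeatable signal in a vesicle assay as proof of extensive membrane fusion. Exchange the fluorescent probes between the two vesicle populations, however, and the signal may be much weaker. Dye moving without fusion is one possible reason. Neither arrangement is necessarily right.

Calculations on excited hydrocarbons hold a similar trap. A ring near the boundary between aromatic and antiaromatic can receive different labels from different methods, although the usual method's diagnostics look sound. In each field, a choice made once influences the answer while escaping the routine checks.

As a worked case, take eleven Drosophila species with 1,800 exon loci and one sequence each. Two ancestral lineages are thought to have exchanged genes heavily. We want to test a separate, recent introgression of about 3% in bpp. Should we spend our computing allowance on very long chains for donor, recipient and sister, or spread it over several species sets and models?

Long chains refine an answer under one set of choices, leaving their influence unmeasured. Selecting species resembles assigning the probes, and including or omitting the ancestral exchange resembles picking the chemical method, although no mechanism is shared. The triplet could yield a tight interval and an overconfident verdict in either direction. Chemists can turn to a preferred method, but here no analysis is proven best.

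Spread the allowance. When each species contributes one sequence, decisive evidence for weak introgression can appear or vanish with the species and other events included, though how commonly is unknown. Start the eleven-species runs first, on random halves of the loci, allowing several days each. Meanwhile, run different triplets and sets of about five that represent the ancestral lineages. Fit the intermediate and full sets with and without the ancestral exchange. Claim the recent event only if its Bayes factor consistently exceeds 100, and report it as unresolved if the analyses disagree.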